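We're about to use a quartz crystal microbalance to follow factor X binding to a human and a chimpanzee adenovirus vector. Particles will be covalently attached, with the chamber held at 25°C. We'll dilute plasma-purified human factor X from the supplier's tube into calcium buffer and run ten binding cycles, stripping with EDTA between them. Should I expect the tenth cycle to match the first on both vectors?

People usually fear harsh regeneration, but EDTA releases factor X gently by removing the calcium it needs. Look instead at your repeated exposure of two different targets to a reagent assumed to be pure. Minor components vary with the preparation, and what they do gets blamed on the target. A virus strain can likewise look unfit because of its particular stock, probably through defective particles that nobody counted.

Here the stowaway would be the protease factor Xa. Your cycles may match, but one vector's response could shift, in a direction I can't predict, and you might wrongly call that vector fragile.

Trace Xa in plasma factor X disrupts surface plasmon resonance for some adenovirus types and not others. For your setup that's a suspicion, so test it. Inactivate Xa with 125 µM GGACK for 30 minutes on ice, then dialyze into your calcium buffer. Compare this with mock-treated protein on fresh crystals of each vector. Drift due to Xa should appear only with the mock treatment, in which case use inhibited protein for both vectors.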